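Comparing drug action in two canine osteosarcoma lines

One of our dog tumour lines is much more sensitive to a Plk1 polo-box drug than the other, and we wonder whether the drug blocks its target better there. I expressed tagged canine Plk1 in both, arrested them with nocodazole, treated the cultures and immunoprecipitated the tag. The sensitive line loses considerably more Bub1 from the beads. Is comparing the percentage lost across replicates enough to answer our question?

No, because the lines could differ in how well they maintain Bub1 phosphorylation. Cdk1 creates the site that Plk1 grips, and Plk1 in turn supports Cdk1. Disrupting that loop is the likely reason Bub1 recovery can roughly halve without direct competition, nocodazole notwithstanding. Equal target blockade could therefore produce unequal losses.

Compare self-primed PBIP1/CENP-U instead, once you have an antibody that sees the phosphorylated dog protein. In each precipitate, divide the background-corrected, slower-running band by bait. Call the drug-to-vehicle ratio of these values F, and compare 1 − F between lines. Use an exposure mild enough to preserve that band in both inputs, as total PBIP1 can conceal lost priming.

Also give each line a drug-resistant bait, made by altering a contact residue and shown in vitro to keep binding phosphopeptide with drug present. Its F should be about 1. Whatever it loses is attributable to indirect or off-target effects.

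Reports from different labs disagree, and this advice rests on limited human-cell evidence. Blot Bub1 on the resistant baits to find out whether it applies to your dog cells.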